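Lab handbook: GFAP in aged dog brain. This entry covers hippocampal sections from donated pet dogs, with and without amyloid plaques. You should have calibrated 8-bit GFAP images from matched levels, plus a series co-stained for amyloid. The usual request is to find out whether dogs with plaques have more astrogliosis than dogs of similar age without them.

A single percent-positive figure could rank a gliotic hippocampus below a control, since astrocytes may gain GFAP beside plaques while losing it elsewhere.

1. Outline the hippocampus and its subregions, because neighboring areas can change in opposite directions.
2. Apply one threshold throughout and record positive area, so that dogs are comparable.
3. Run ImageJ's Analyze Particles on that same mask, with any circularity and Show set to Masks, to isolate large clusters. Skip watershed and hole filling, which split or enlarge them.
4. Pilot a minimum size of 1400 µm², since that value comes from mice. Lock it once most lone astrocytes disappear and visible clusters remain.
5. For each dog, divide summed positive area and summed retained area by summed region area, and multiply by 100. Report these total and clustered coverages together by subregion, because the second can rise while the first falls.
6. Inspect overlays, nearby settings, and the amyloid co-stain. Even mouse findings are mixed, with total coverage usually rising, so verify what happens in dogs.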